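Whatever you leave behind may hold what you came for. In a crab's pericardial organs, one molting hormone sits in small regions that tear away during dissection. The organs are most fragile around the molt, so lost tissue can pass for released hormone.

Likewise, washing out mouse lungs can yield modest immune cell counts after long mineral fibres have done severe damage, possibly because congested regions trap cells. In both cases, poor collection resembles scarcity.

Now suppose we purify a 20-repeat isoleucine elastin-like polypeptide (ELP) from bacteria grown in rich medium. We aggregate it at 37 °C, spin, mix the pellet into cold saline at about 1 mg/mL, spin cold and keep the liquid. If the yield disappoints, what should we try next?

That last spin collects only what dissolves, so anything still clumped goes uncounted. The pellet is our torn tissue or congested lung, and we might wrongly blame expression.

Short, hydrophobic ELPs can stay aggregated well below their assembly temperature, even when longer ones redissolve. This can affect 20-repeat leucine chains, especially above roughly 0.4 mg/mL. Labs' results are mixed, and for isoleucine it is only a suspicion, so run both cold fractions on a gel. If product is in the pellet, shorten the warm step, chill immediately, and resuspend below 0.4 mg/mL. Bath sonicate on ice, starting with 30 minutes, before the cold spin, and check whether the band moves into the supernatant.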